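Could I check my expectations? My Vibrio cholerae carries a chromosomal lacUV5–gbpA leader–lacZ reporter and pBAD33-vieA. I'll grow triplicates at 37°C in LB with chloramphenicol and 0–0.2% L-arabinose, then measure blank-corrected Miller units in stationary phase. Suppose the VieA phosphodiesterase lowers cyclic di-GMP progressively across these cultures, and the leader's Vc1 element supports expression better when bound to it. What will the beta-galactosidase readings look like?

The direction follows from two links. Arabinose induces VieA, which lowers cyclic di-GMP, and less ligand leaves fewer Vc1 leaders in the state that favours expression. Because lacUV5 replaces the native gbpA promoter and is largely independent of cAMP–CRP, the reporter should mainly reflect what happens at the leader.

One concern is that beta-galactosidase is stable, so a stationary-phase reading reflects the culture's history. Enzyme made before induction could hide the response if you added arabinose late. With arabinose present from inoculation, however, a typical 1:100 dilution gives roughly six or seven doublings, and inherited enzyme would contribute only about one percent of the uninduced signal.

Another is that arabinose can disturb V. cholerae growth and cell shape, which could distort the optical density used for Miller units. This is more troublesome in minimal medium than in LB, and it would need to raise activity per unit of optical density enough to cancel the leader's response. That seems unlikely here. The same arabinose series with empty pBAD33 would show any contribution.

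You should therefore see the highest Miller units without arabinose and progressively lower readings as arabinose rises towards 0.2%. The decline will probably level off above zero, because the unbound leader should still permit some expression, and any native lacZ activity would add to that floor. It need not be linear, and the lowest doses may differ little if cyclic di-GMP still nearly saturates Vc1. The fold change cannot be predicted from these details, but the expected trend is a dose-dependent decrease.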